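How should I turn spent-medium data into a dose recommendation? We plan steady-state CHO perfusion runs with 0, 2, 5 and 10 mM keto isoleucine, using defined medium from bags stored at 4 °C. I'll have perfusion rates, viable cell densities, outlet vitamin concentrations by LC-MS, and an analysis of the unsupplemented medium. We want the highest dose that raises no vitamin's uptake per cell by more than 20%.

A quick calculation could reject a good dose for riboflavin consumption that never occurred. At 10 mM, keto isoleucine reduces the riboflavin signal in one chilled CHO medium by something like two-thirds before inoculation. Use the unsupplemented inlet value everywhere, and any such loss counts against your 20% limit.

Sample every dose's feed line alongside its outlet, and quantify riboflavin by standard addition. Don't scale the two-thirds figure across doses, as it is only a rough guide. For each reactor, multiply its own inlet-minus-outlet difference by the perfusion rate. Subtract the loss rate of that medium incubated without cells under reactor conditions, then divide by viable cell density.

If, as seems likely, the additive accelerates the vitamin's decay, older bags could be poorer, so sample both early and late in each bag's use. Where inlets differ, restore riboflavin to the control level, confirm it by assay, and rerun the candidate dose. Recommend the highest dose that meets your limit with measured, matched inlets.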